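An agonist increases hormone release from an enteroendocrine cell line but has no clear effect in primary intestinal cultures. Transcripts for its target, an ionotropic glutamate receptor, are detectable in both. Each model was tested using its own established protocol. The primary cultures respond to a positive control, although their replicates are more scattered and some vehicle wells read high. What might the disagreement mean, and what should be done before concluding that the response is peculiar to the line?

My first suspicion is that the primary assay is hiding a modest response. High vehicle wells suggest damage, detached cells or uneven loading, and a strong positive control can clear noise that a weaker agonist cannot. Wash gently, spin supernatants, express release as a percentage of each well's total content, and check whether high wells also release LDH or have lost cells, which inflates that percentage.

The protocols may also differ in ways that matter to the receptor. Magnesium blocks NMDA receptors at resting potential, and they need glycine or D-serine, while AMPA and kainate receptors desensitise quickly. Glutamate from medium or damaged cells can also raise baseline release or desensitise receptors. The quickest check is to run the line under the primary protocol: if its response disappears, the conditions are enough to explain the disagreement.

Finally, the difference may be real. Enteroendocrine cells make up only about 1% of the epithelium, so transcripts in a mixed culture could come from other cells, and need not mean functional channels. Look for the required subunits in sorted cells or single-cell data.

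Then test both models under matched, permissive conditions, with a concentration range, a selective antagonist and about five independent primary preparations. If the target is an NMDA receptor, lower magnesium only as far as spare primary wells tolerate, and keep it in the washes, because adherent crypts can detach in magnesium-free buffer that suits a line. If scatter persists, use calcium imaging of identified cells. I'd call the response peculiar to the line only if it is blocked by the antagonist there and the primary data exclude an effect of similar size.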